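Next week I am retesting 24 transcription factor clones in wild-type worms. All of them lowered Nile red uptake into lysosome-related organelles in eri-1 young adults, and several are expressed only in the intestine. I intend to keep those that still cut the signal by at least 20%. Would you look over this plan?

Your cutoff would discard any clone that brightens wild type. Expect many weaker decreases, but allow for an occasional strong increase, even among intestinal genes. How often this happens is poorly known.

Run both strains together against their own empty-vector controls, test two-sided, and list clones with confidence intervals on opposite sides of zero as reversed. Repeat those, then dilute their bacteria with empty-vector culture in eri-1. Brightening after dilution points to knockdown depth. Otherwise, compare gut-restricted and neuronal knockdown, because enhanced RNAi may reach tissues where the gene acts oppositely.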